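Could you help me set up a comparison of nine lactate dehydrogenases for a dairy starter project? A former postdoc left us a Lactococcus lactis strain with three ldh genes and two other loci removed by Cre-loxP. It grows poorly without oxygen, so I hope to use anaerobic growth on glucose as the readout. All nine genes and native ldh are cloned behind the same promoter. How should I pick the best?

Most people would transform that strain and divide each growth rate by the rate with native ldh. But five rounds of Cre-loxP may have rearranged the chromosome. If that restricts growth, the native control is restricted too, and a feeble enzyme can tie with it.

Start with the original wild-type Lactococcus. Grow it anaerobically beside your mutant carrying empty vector and your mutant carrying native ldh, using one batch of medium. Take each exponential slope of ln(OD) against time, then divide the rescued slope by the wild-type slope.

A modest shortfall could just reflect the plasmid or promoter. If the rescue falls far short and dissimilar enzymes land beside it, distrust the strain. Delete only the necessary ldh genes with Cas9 in your healthy starter background and cure the editing plasmids. If editing is routine for you, begin now. Restoring one suspicious locus may leave the real defect untouched.

Rerun the controls, then all nine genes. Resolve remaining ties with extract activities, and measure lactate and side products before choosing. Should the old strain recover well and separate the enzymes, you can keep it.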